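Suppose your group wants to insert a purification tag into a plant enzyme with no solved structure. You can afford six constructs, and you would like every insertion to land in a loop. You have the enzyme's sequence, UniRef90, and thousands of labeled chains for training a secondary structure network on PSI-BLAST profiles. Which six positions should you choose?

Most of you would run three rounds and squash the last profile through a sigmoid. But your sites depend on accurate loop calls, and each extra round admits remoter relatives whose loops may lie elsewhere. That is probably why accuracy can slip a point or two. So save the profiles built from rounds 1 and 2, and feed both to the network, side by side. Keep the log-odds raw, which may help slightly. Not every lab sees these gains, so compare both recipes on validation chains. Then put your tags in confidently predicted loops.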